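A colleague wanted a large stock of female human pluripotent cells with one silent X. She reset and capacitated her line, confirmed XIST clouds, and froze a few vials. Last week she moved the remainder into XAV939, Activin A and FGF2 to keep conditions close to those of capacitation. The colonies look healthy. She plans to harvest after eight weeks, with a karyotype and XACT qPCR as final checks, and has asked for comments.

The most important change is the medium. Keeping Wnt inhibited sounds cautious, but this mixture, XAF, can leave a culture without XIST before her harvest date. The inactive X lasts longer in E8. She should thaw an early vial into E8 on Geltrex, because switching the current plates will not repair any erosion already present. She should also harvest as soon as she has enough cells, since E8 only delays the loss.

Her final checks could both pass an eroded stock. A karyotype does not report silencing, and bulk XACT can fall as erosion spreads. She should follow XIST by qPCR every few passages and image XIST, H3K27me3 and XACT together at thaw, around week three and at harvest. A nucleus is eroded when both the XIST cloud and the H3K27me3 domain are gone and XACT is biallelic. If the two domains still overlap, she should accept it even with two XACT signals.

The medium preference has little replication behind it, so her own counts should decide whether the stock is usable.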